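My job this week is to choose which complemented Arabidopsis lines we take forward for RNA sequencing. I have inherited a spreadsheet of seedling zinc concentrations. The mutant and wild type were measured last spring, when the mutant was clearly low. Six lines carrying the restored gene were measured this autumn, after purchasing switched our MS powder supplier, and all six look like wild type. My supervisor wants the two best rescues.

I can't rank rescues until I know the mutant would have been low on the autumn plates. Premixes may include citrate, at levels such as 50 µM, although standard MS has none. It can pull iron down and separate genotypes in zinc. If only the old powder contained it, a useless construct could look successful.

I'll request both full formulations and build standard MS from individual salts. Portions will receive 0, 0.5 or 1 mL of 100 mM citrate per litre, all adjusted to pH 5.7. Wild type, mutant and candidates go on each, with both powders alongside if obtainable. I'll omit kanamycin, whose effect on iron can add to citrate's.

At exactly ten days, I'll harvest triplicate pools of around 200 seedlings, express iron and zinc relative to wild type, and test whether genotype interacts with citrate. Rescue only counts on a medium where the uncomplemented mutant falls short, and I'll name that condition. This effect is little studied, so citrate remains a suspect until adding it recreates the spring deficit.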